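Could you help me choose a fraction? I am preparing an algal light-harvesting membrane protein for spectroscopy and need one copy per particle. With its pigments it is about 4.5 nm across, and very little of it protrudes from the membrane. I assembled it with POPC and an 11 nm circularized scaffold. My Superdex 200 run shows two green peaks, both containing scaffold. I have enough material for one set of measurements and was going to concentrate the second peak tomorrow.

Keep both peaks separately, and treat the first as your provisional single-copy sample. Your bilayer is about 9 nm wide, so two copies would span it. Because the belt cannot lengthen, the second copy replaces roughly 50 lipids and can leave a compact oval that elutes later, even where single-copy discs with a smaller scaffold run. Evidence for this reversal is narrow, so check before using up the sample. Run each peak on a gel with known amounts of both proteins, and double the protein-to-scaffold molar ratio to get copies per disc. Confirm by cryo-EM if you can.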